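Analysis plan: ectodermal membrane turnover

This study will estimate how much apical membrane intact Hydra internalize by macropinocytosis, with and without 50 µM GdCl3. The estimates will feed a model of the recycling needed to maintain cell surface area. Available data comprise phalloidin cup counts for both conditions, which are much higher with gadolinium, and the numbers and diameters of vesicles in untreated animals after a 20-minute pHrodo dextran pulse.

Most analysts would first multiply control membrane uptake by the fold increase in cups. We will not, because cup counts reflect initiation and lifetime, while internalization requires closure. In intact Hydra, this treatment markedly raises cups without detectably raising filled macropinosomes over 20 minutes. Scaling by cups could thus invent a large recycling demand.

We will approximate membrane uptake per minute as nπ⟨d²⟩/20, where n is vesicles per cell after washing and ⟨d²⟩ is mean squared diameter. Both conditions will initially take the control values, and both will receive the same animal budget, calculated as target vesicles divided by control yield per animal.

Because the uptake evidence is limited and permits a modest change, we will measure treated values directly. At least three independent preparations of about ten animals per condition will be pulsed in parallel, washed, relaxed in 2% urethane and imaged immediately. Animals will be nested within preparations. A pH-insensitive dextran will check for vesicles hidden by impaired acidification. Only these cargo measurements, with their uncertainty, will update the model.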